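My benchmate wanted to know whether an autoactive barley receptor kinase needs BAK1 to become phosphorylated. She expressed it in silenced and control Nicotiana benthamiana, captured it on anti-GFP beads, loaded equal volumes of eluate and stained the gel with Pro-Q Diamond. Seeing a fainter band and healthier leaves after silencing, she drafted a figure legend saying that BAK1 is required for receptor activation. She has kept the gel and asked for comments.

The legend is premature, because equal eluate volumes need not contain equal receptor. Co-receptor silencing can deplete an autoactive receptor, even one that accumulates better when its own kinase is disabled. Depletion alone could explain both observations. This happens with overexpressed SOBIR1, although how widely it applies is unknown.

She should restain her gel with Sypro Ruby and confirm abundance in captures from equal total protein, harvested before collapse. If the receptor is undiminished, this objection lapses. Otherwise the knockdown is inconclusive, and a barely visible band will not give a trustworthy phosphorylation estimate.

The more informative experiment uses unsilenced plants co-expressing the receptor with a neutral control, wild-type BAK1, or the untagged competing variants D416N or C408Y. She should equalise receptor levels through the inoculum, divide each receptor band's Pro-Q signal by its Sypro signal, and scale the control to 100%. A kinase-dead receptor lane will reveal background staining. Her legend gains support if the variants reduce both this value and cell death relative to wild-type BAK1.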